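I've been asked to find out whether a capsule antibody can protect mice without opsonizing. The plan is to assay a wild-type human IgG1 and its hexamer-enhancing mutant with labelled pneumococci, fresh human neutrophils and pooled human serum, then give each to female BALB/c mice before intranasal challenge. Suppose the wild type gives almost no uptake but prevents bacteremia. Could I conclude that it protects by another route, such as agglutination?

That would be an argument by elimination, with the eliminating done in one species and the protecting in another. A function that relies on host proteins can be missing in one host and present in the other, so a negative result only counts for the partners actually tested.

My tube would hold human complement, while the antibody in the animal would meet mouse complement. A wild-type anti-capsular IgG1 can look practically dead in the first and promote phagocytosis in the second. That may account for its protecting mice, though the link is unproven and comes from a single antibody family. I could end up announcing a new mechanism when ordinary opsonization would do. The mutant's large lead in human serum would only make the story more tempting.

So I couldn't draw that conclusion, and the recipient's serum has to be in the assay from the start. I'll use BALB/c serum at 2.5%, which is sufficient with human neutrophils, beside the human serum. Both antibodies get twofold dilutions from 8 µg/mL, with no-antibody and irrelevant-IgG1 wells. Each serum gets a matching set heated to 56°C for 30 minutes. If the wild type gives uptake in mouse serum that heating abolishes, and confocal images put the bacteria inside the cells, I'll keep complement-driven phagocytosis as a live explanation.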